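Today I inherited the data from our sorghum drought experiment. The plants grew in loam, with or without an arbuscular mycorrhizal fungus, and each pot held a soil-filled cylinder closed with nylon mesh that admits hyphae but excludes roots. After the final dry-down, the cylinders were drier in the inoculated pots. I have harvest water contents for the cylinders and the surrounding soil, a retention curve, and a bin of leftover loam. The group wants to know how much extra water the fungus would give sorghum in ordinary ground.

I could subtract one treatment from the other, but ordinary ground has no mesh, and water moves toward roots there unaided. Do my controls allow that? Drying loam can lose contact with mesh even when packed against both faces, leaving something like a partial air gap. Hyphae crossing it might only restore the flow we interrupted. I need to measure what the mesh does alone.

I'll pack replicate fungus-free cores, 5 cm tall, at the pots' bulk density, half with horizontal mesh at mid-height. After saturating them, I'll set tensiometers 1.25 cm above and below the middle, let the tops evaporate, log potentials, and weigh twice daily.

A larger potential difference with mesh at similar flux means a barrier. Conductivity is K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head in centimetres, and Δz is 2.5 cm. I must compare at the dryness our pots reached, flagging anything beyond sensor range.

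Then comes the decisive part. I'll convert each pot's outside water content to potential with the retention curve and treat that as the upper reading. The corresponding lower readings, converted back to water contents, predict the cylinder with and without mesh. Working pot by pot matters because inoculated pots may be drier throughout.

Allowing for replicate scatter, distance, and drying rate, controls should match the mesh prediction. If inoculated cylinders match the no-mesh prediction, bridging is explanation enough. Only further drying suggests extra water.

Mesh could also conceal benefits from changed soil structure, so the subtraction isn't a strict ceiling. I'll measure retention and conductivity in intact cores from both treatments, mesh removed, comparing at equal water content and equal potential.

The evidence covers few soils, and shrinkage and bridging are inferred. If our loam shows no mesh effect across our drying range, I can drop the correction.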